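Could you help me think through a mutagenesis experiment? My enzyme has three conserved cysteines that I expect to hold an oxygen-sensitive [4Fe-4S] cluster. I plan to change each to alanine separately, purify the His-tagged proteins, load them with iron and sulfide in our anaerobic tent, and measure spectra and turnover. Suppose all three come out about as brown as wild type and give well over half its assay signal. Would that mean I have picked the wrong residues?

Keep all three cysteines as candidates, and test them in combination before ruling any out. Real ligands give the result you describe in Thermotoga maritima LarE. Replacing any one of its three cluster cysteines with alanine leaves near-normal 410 nm absorbance after reconstitution, along with roughly two-thirds of the coupled-assay signal. Your enzyme may behave differently, so check for this as follows.

1. Look before you add iron. Purify wild type and variants identically, and immediately compare A410/A280 at 100 μM protein. Give them the same time in air, since an oxygen-sensitive cluster decays in wild type too. Aerobically purified LarE single variants have about half the normal ratio. A similar drop would reveal a defect in yours, though it would not by itself prove ligation.

2. Reconstitute the set side by side, incubating anoxically with DTT, excess iron and your sulfur source. Desalt and record the spectra again. If the gap closes, the treatment has probably filled poorly occupied sites, although nonspecific iron-sulfur material could also supply the color.

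3. Keep the samples anoxic and assay them against serial dilutions of wild type and a no-enzyme blank. Find how much wild type gives the same signal as each variant. If your assay is nonlinear, as the LarE assay is, a percentage of signal need not be that percentage of activity.

4. If the singles are clearly active, build all three pairwise doubles and the triple, and repeat these measurements. Look for progressive loss. In LarE, doubles have greatly reduced activity, while the triple has almost no activity or as-purified cluster peak.

5. Check that the triple folds, for example by circular dichroism. Reconstitute it as well, to learn how much absorbance your procedure produces without those cysteines.

Judge the residues from the whole series, and adopt the triple as your negative control if it proves folded and inactive.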